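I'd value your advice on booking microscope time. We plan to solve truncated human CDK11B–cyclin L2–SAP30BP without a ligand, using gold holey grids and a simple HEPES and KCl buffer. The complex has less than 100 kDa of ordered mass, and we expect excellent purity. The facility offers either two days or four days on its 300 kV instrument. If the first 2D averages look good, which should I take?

Choose after a 3D screen. This complex can lie in so few orientations on conventional grids that even four days would give a smeared map, however good the averages. Freeze one batch with and without 200 µM of its published 21-residue "cryo-peptide", at least two grids each. Refine about 500 movies per grid and compare directional coverage at equal particle numbers, since the peptide's own benefit is unproven. Favour plain grids if adequate, and try detergent or tilting if neither works. Once coverage passes, book whichever slot allows upwards of ten thousand movies.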